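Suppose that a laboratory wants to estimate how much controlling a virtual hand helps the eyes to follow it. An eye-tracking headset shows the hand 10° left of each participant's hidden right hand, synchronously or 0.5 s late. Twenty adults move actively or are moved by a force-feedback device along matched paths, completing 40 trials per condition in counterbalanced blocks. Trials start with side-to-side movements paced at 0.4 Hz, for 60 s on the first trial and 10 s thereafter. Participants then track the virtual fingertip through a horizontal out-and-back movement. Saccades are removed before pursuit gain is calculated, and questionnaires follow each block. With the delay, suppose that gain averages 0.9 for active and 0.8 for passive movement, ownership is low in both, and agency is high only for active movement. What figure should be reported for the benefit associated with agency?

The useful comparison is between active and passive movement with the delay. Ownership is low in both, the paths and visual lag are matched, and agency is high only when participants move themselves. Counterbalancing spreads practice and fatigue across the conditions. The difference in pursuit gain is 0.9 − 0.8 = 0.1.

One might wonder whether the opening side-to-side movements recalibrate felt hand position towards the virtual hand, since the 10° displacement lies along the axis later used for tracking. To account for the difference, that recalibration would have to be greater after active movement and would also have to raise pursuit gain. The first is possible, although a half-second delay tends to weaken such adaptation. The second is unlikely, because gain is eye velocity divided by target velocity. Shifting the felt position of the hand sideways by a few degrees changes where it seems to be, while leaving its speed and direction of travel the same. Any initial error in locating the visible fingertip would be corrected mainly by a saccade, and saccades are removed before gain is calculated. Positional adaptation therefore gives no good reason to discount the difference.

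The estimate describes the advantage of self-generated movement, including the prediction that motor commands allow, which here accompanies the feeling of control. That is what a benefit associated with agency means in this design. Its confidence interval should come from the twenty participants' paired active-minus-passive differences.

**The figure to report is an increase of 0.1 in pursuit gain, from 0.8 to 0.9, which is 12.5% above the passive value.**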